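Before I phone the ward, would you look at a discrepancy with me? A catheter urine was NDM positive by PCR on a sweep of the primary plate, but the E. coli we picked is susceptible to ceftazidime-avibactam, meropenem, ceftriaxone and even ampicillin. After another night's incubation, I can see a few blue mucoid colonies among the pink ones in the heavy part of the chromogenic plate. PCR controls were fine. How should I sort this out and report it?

This looks like a mixed culture, with the NDM in the blue mucoid colonies, probably Klebsiella or Enterobacter. A sweep PCR samples everything, and an ampicillin-susceptible E. coli is a very unlikely source.

Phone the ward and infection control now so contact precautions can start. I would report: "NDM gene detected in mixed culture. Susceptible E. coli isolated. Second organism under investigation as a suspected carbapenemase producer. Further report to follow." Withhold or qualify the E. coli susceptibilities so nobody assumes they cover both. Ask whether the patient has symptoms, since catheter colonisation usually needs no antibiotics. If they are unwell, treatment needs urgent microbiology advice, and the catheter should be reviewed either way.

Restreak the blue colonies onto chromogenic agar and carbapenemase screening agar, or MacConkey with a meropenem disk. If one is well separated, run PCR on it today. Once pure, identify it, confirm NDM and do full susceptibilities, including aztreonam-avibactam and cefiderocol if available. Run PCR on the pure E. coli too, then report each organism separately and notify or refer the carrier under local policy.

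Should both be negative, plate the urine and a fresh sweep on selective agar and repeat the PCR, so keep the specimen and primary plate. If no carrier grows, report "NDM gene detected, host organism not recovered" and request a rectal screen.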